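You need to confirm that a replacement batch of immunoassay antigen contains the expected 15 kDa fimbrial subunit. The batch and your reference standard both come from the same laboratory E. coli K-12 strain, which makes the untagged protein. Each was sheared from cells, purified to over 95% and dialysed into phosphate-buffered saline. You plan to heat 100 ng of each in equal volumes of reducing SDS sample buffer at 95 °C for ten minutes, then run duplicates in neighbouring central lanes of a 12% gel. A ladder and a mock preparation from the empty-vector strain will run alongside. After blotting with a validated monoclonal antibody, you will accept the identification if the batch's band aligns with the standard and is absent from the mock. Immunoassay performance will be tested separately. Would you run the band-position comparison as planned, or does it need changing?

Band position is a fair test of identity when the same protein has no reason to run differently in the two samples. Here both preparations come from one strain and neither carries a tag, so I expect the same processing and modification. Both are in the same saline, at the same small load, in neighbouring central lanes. That leaves little room for salt, overloading or edge effects to shift one band. If the subunit runs oddly against the ladder, the standard will do so too.

Will the fibres come apart? Shearing yields assembled fimbriae, and although ten minutes in hot reducing SDS dissociates many kinds, some, including type 1, need acid treatment. Nothing given tells me that this antigen is one of those. If it were, the standard would also lack its monomer band, so I would see an uninformative blot and would have no grounds to accept or reject the batch. That risks one repeat run, which does not justify adding a harsh treatment in advance.

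A 15 kDa protein runs low on a 12% gel, but it can ordinarily be kept distinct from the dye front, and the ladder will show whether it has been. A denser gel would resolve small size differences better. However, I am confirming the presence of a known subunit, and the identification rests on antibody recognition as well as position.

The antibody could in principle bind a host protein of similar size, since K-12 has fimbrial genes of its own. Its validation makes that unlikely, and the empty-vector preparation tests the possibility directly. A load of 100 ng is normally ample for blotting. The blot cannot tell me whether the antigen is properly folded or works in the immunoassay, but performance is being tested separately.

I would run the comparison as planned. If the duplicate bands align with the standard near 15 kDa and the mock is blank there, I will accept with good confidence that the batch contains the expected subunit.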